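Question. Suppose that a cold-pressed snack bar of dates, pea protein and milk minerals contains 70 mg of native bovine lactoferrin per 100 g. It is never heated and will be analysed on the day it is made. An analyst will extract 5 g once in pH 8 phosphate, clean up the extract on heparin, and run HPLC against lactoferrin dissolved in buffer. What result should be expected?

Model answer. Heat damage is the obvious fear with this protein, but the bar is never heated. What matters more is that the calculation treats the amount reaching the instrument as the amount in the food. In any assay that depends on release followed by capture, the sample's other ingredients can obstruct either stage. Calibrating with a clean solution leaves those losses uncorrected.

In the bar, lactoferrin may associate with fruit or pea solids and be discarded in the pellet, while calcium from the milk minerals may weaken its binding to heparin. A result below 70 mg/100 g is therefore plausible, and might be blamed on poor mixing. Neither a shortfall nor its size can be predicted with confidence. Plain phosphate often performs well in dairy foods, yet in partially hydrolysed formula it gives anything from roughly half to nearly full recovery in different laboratories, and the reason is unknown.

Recovery must be established for this particular product. The analyst should add known amounts before extraction, extract twice with warm phosphate, and see what fraction of the addition returns. If it is under 90%, the buffer to try is pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, with two or three extractions at this content. The additives should be tried as a set, because testing them singly can miss their joint benefit. Support comes from a single laboratory and only from dairy foods, so the spikes must be repeated before any figure for the bar is trusted.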